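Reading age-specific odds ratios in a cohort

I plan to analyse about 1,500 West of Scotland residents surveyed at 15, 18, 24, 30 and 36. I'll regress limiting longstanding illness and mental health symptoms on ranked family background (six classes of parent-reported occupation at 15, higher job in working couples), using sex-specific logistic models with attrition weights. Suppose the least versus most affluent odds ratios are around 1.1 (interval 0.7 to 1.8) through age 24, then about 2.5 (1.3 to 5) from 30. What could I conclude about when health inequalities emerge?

Let's put the two estimates on the log scale. We have about 0.10 with a standard error of 0.24, then 0.92 with a standard error of 0.34. Could we be mistaking a change in significance for a change in effect? The difference is 0.82, roughly two standard errors if we treat the estimates as independent. Since the same people contribute, positive correlation would probably sharpen that comparison. So we have reasonable evidence of widening, which an age-by-background interaction would test directly. The early interval still allows an odds ratio of 1.8, so we cannot call it equality.

Next we might wonder whether parental occupation is too crude to reveal early disadvantage. It misses aspects of income and housing, and misclassification would flatten a gradient. But we use the same classification at every age, and it detects a sizeable association fifteen years after it was recorded. To create this pattern, it would have to fail when it describes the household most directly and work well later. Another measure might reveal some early inequality, but general crudeness is a poor explanation for the rise.

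Finally, selective dropout could change who we compare. It would have to more than double the odds ratio, for example by preferentially removing ill affluent participants or healthy disadvantaged ones, beyond what the weights correct. The more usual loss of ill, disadvantaged people would shrink the later gradient.

We can conclude that, for the sexes and outcomes showing this pattern, inequalities by parental class are small or undetected from 15 to 24 and become evident between 24 and 30, persisting at 36. Their adult size is uncertain, with a best estimate of about 2.5 times the odds. That dates their appearance in this cohort, where age and calendar time advance together, and their causes may well have been operating much earlier.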